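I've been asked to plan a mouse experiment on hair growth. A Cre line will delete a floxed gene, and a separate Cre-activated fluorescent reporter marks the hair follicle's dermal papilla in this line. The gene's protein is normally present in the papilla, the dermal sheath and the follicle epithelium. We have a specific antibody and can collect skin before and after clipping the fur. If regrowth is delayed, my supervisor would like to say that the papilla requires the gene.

What would that sentence rest on? So far it rests on a reporter, and recombination at the reporter and deletion of our gene are separate events.

Flies show how a reporter can mislead. In their ovaries, c587-Gal4 knockdown of piwi or Yb depletes cap cells that the driver's GFP doesn't mark. That tells me nothing certain about this Cre line. Still, if our unlabeled sheath cells lost the protein, I could pin their defect on the papilla.

So I need a map of protein loss. I'll stain sections from mutants and Cre-only controls, before clipping and during regrowth, matching hair cycle stages. I'll pick out papilla, sheath and epithelium by anatomy and by markers independent of Cre. Then I'll compare each compartment with its own counterpart in controls, after confirming that the controls stain clearly above background.

Loss confined to the papilla lets us write my supervisor's sentence. If another compartment is reduced at either time, I'll write that the gene is needed in at least one of the depleted compartments, and look for a more selective Cre line to verify by staining.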